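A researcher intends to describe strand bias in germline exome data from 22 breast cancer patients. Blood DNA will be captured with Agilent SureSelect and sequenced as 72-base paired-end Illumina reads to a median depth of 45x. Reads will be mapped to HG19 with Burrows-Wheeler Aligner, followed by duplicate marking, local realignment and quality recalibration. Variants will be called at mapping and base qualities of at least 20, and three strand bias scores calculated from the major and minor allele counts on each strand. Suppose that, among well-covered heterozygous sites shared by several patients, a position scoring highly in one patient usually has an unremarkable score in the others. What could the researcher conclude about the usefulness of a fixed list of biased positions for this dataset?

At a true heterozygous site, both alleles should appear in similar proportions among forward and reverse reads. Strand bias scores measure departures from that expectation. At 45x, the reads are divided among four counts averaging about 11 each, and capture often leaves one strand with far fewer, particularly near target edges. A handful of reads can therefore move a score considerably. A fixed list works only if bias is a stable property of the position, such as a troublesome sequence context, so that it recurs in different people.

Could Burrows-Wheeler Aligner itself create the bias by misplacing or discarding reads unevenly? It could at some sites, but all 22 patients share the same aligner, reference, read length and processing, and the comparison is between people heterozygous at the same position. A systematic mapping fault would tend to affect them alike and produce recurring high scores, which is the opposite of the pattern described. Mapping trouble caused by one patient's nearby indel could give an isolated high score, but that would also transfer poorly to other patients. The choice of aligner therefore does not change what the result says about a list for this dataset.

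The researcher could conclude that a fixed list of biased positions would be of little use here. Positions flagged in one patient would usually be unremarkable in the others, so excluding them everywhere would discard many sound calls while missing most biased calls in the next patient. A few positions may be consistently biased, but they would account for only a small part of the problem. The pattern fits largely sample-specific variation, such as chance sampling of fragments during library preparation and sequencing, although it does not identify the cause. Strand bias is better assessed for each call in each patient, using that sample's own allele and strand counts.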